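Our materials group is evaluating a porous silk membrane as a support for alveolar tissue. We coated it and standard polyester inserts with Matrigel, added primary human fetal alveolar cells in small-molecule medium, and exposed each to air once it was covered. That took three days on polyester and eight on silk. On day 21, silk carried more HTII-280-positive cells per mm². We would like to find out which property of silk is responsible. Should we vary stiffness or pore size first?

Counts like these are the product of two successive events. A type I-like sheet covers the support, and type II cells then accumulate on it, more readily under medium than in air. Your silk cultures spent five more days submerged, although they also closed later. Their advantage could therefore reflect the schedule, the material, or both, and lifting at coverage probably limited the yield on each.

Before changing the membrane, repeat the comparison with both supports submerged until day 14. Feed every two to three days, then remove the upper medium and allow 7–14 days in air for junctions and surfactant production to mature. Fix everything at the same age, including early-lifted and never-lifted controls on each material. Report positive cells per mm² and 100 × HTII-280-positive cells / total nuclei.

These timings are not established for silk. Count submerged samples of both supports on days 3, 7, 14, and 21 to locate each plateau, since waiting too long can also cost cells. If silk still leads when each support is lifted at its plateau, investigate its properties.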